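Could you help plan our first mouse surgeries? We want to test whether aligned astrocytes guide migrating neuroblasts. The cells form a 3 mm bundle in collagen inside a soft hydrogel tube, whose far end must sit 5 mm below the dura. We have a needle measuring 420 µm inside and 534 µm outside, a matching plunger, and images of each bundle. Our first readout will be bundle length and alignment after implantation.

Your priority is to keep the needle closed on the way down. Brain can push into a bore that size and concertina the bundle before you start releasing it, even if it sits flush with the tip. I would use a breakaway sheath.

1. Obtain polyurethane tubing of 559 µm inner and 686 µm outer diameter. Cut about 13 mm, which leaves a length to grasp above the skull. Make sure there is bare shaft above it to slide onto.
2. Close one end with an electric bag sealer and cut the seal back to 0.5 mm.
3. Slit the seal three times, parallel to the tubing, to let air escape and help it tear.
4. Rehearse in a gel phantom, adjusting until the seal withstands insertion yet yields to a light tug.
5. Load the graft with its deep end towards the tip and fit a sterile sheath.
6. Open the dura, advance to 5 mm, and lock the needle in place.
7. Lift the sheath with forceps until the needle breaks through.
8. Immobilise the plunger on its own arm, then raise needle and sheath together.

Euthanise a few mice straight away so that any damage can be attributed to delivery. Take slabs roughly 2 mm thick enclosing the entire track, since thin sections can rip out the core. Allow about a week per antibody step, clear the slabs, and image by confocal microscopy. Compare bundle length and alignment with your starting images, because the tube can look perfect around crumpled contents.

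The sheath widens the track by about 150 µm, adding roughly 65% to its cross-section, which is a real cost in a mouse. The approach also rests on limited, qualitative experience with neuronal grafts in rats, so your pilot must establish that it suits astrocytes. Check later survival separately.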